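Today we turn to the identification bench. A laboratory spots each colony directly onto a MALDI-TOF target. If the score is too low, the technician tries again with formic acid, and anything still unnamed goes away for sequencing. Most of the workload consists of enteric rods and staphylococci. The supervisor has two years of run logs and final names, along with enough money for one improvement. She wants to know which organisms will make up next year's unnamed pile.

You may want to answer with enteric rods and staphylococci. But to reach that pile, an organism must fail twice, and those groups seldom do. Organisms with tough walls or poor library coverage fail far more often. Formic acid also helps unevenly, since it can open a cell but cannot supply a missing reference spectrum.

So split the logs by group. Find the fraction that fails the direct spot, and then the fraction of those failures that also fails with acid. Multiply the two fractions together, and multiply by the group's expected share of next year's workload. Finally, divide each product by the sum of all the products. That gives you the composition of the pile.

Notice which term can dominate. If one group is ten times rarer than another but fifty times likelier to fail twice, it contributes five times as many unnamed isolates. An excellent overall identification rate would never tell you that. Our supervisor should use her own rates, because libraries differ, and spend her money on the group that comes out on top.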